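Someone preparing macrophages for flow cytometry would expect a reputedly gentle detachment enzyme to leave their surface intact. Yet long, warm digestion lowers staining of the marker CD11b, probably by clipping it, and the cells appear to have had less all along.

Heart tissue cultures can suffer a similar side effect. The protease that collects outgrowing cells probably also takes the fibronectin they crawl on. In serum-free medium, later yields can collapse as though the tissue had run out. Both procedures appear to remove a bystander, whose absence is blamed on the specimen.

**Exercise**

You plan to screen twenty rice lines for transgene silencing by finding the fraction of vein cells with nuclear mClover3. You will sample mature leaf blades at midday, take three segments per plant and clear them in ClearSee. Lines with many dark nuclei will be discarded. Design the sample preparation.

**Solution**

This screen scores an absence after prolonged chemical processing. Anything insufficiently secured may be lost in such processing, mimicking a natural lack. Clearing stands where the enzymes stood, and fluorescence where the marker and coating stood. Silencing would be overestimated, and good lines thrown away.

The remedy differs, because older leaves need lengthy clearing and a reporter cannot be painted back on. Protection comes from fixation suited to the protein. Whereas tdTomato needs only 1.5 hours, mClover3 needs scraping and three hours, possibly because the surface hinders fixative entry.

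Scrape the wet adaxial face two or three times. Put 5 mm pieces in fresh 4% formaldehyde with 0.1% Silwet L-77 for three hours under vacuum, releasing and reapplying it five times initially and then every quarter of an hour. Wash and clear, and discard no line until a known positive has kept its signal.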